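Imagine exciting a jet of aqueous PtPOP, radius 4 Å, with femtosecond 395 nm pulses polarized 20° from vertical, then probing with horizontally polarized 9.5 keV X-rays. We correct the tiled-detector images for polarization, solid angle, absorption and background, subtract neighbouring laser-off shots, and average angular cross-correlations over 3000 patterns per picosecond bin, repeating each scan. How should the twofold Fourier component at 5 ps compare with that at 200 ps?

The pump preferentially excites molecules whose Pt–Pt axis lies along its polarization, and that bond contracts in the excited state. The difference scattering therefore acquires a twofold pattern. Since the excited state lives far longer than 200 ps, the pattern should fade mainly through tumbling. Taking 4 Å as the molecular radius, the Stokes–Einstein–Debye time, ηV/kT, is roughly 60–70 ps in room-temperature water. About 90% of the alignment should remain at 5 ps and about 5% at 200 ps.

A fixed twofold feature could come from imperfect X-ray polarization correction or uneven detector tiles. However, subtracting neighbouring laser-off shots removes the static pattern. What survives is mainly a fractional error multiplying the isotropic difference signal, such as solvent heating, together with shot-to-shot fluctuations. To rival the early molecular anisotropy, which is a substantial part of the solute difference signal, that error would need to be much larger than the percent-level residual one would expect. It could set a late-time floor, but has no reason to decay over tens of picoseconds. Your 20° tilt also provides a check, because the molecular pattern in the difference images should follow the laser axis, whereas X-ray polarization errors follow the horizontal and vertical axes.

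The pump also briefly aligns the water itself, but that response largely vanishes within a picosecond or two and should contribute little at 5 ps.

Expect a clear, dominant twofold component at 5 ps and very little at 200 ps. The anisotropic scattering amplitude should fall roughly twentyfold. The cross-correlation coefficient is quadratic in that amplitude, so it should fall by a few hundredfold, in practice probably to the floor seen at negative delays. Those factors are sensitive to the assumed radius, but the strong decay is a sound prediction of rotational randomization, even though the molecules remain excited.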